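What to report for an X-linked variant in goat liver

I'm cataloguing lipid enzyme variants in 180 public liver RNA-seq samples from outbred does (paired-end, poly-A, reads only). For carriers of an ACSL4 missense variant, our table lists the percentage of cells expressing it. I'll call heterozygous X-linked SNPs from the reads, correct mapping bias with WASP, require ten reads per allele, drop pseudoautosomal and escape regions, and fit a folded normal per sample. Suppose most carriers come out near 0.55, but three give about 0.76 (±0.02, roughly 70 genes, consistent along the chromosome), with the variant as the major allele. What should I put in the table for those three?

Turning an allelic ratio into a cell percentage works if each cell expresses one X and the two cell populations make similar amounts of RNA. The question is whether anything else could move your estimate from 0.55 to 0.76.

Counting noise is too small. A SNP with 40 reads has a standard error around 0.08, which can make a balanced sample look like 0.55 after folding, but cannot put 70 genes at 0.76. Your ten-read requirement preferentially discards lopsided sites at low coverage, so it would, if anything, understate the skew. Residual mapping bias or a regulatory variant could shift individual genes, but neither would shift the whole chromosome consistently.

Mixed samples deserve a thought with public data and no genotypes, since an equal pool of a heterozygote and a homozygote gives 0.75. However, two outbred animals would also produce a sizeable group of sites near 0.5, where both are heterozygous or they are opposite homozygotes. Your consistent ratios argue against that, although a single fitted mean can conceal a second cluster.

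Then there is the weighting of cells by their RNA. Hepatocytes contribute more than their share, but X inactivation is established early, so lineages tend to share its direction. Local clones could matter in a tiny biopsy, whereas an ordinary 20 mg piece contains millions of cells and averages over many patches. These effects limit precision without giving you grounds for a different number. You also know the variant is the major allele, which settles the choice between 76% and 24%.

I'd enter approximately 76% for each, defining the column as the estimated percentage of cells in the sampled liver with the variant-bearing X active. Just confirm that autosomal heterozygous sites in those three libraries centre on 0.5, which closes off the small risk of a mixture using reads you already have. I'm fairly confident these are simply three does with skewed X inactivation, which is unremarkable in an outbred collection.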